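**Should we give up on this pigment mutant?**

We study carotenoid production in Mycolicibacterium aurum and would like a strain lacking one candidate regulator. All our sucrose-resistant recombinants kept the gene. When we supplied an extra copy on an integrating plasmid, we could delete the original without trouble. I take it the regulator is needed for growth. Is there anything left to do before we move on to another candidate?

Stopping now could mislabel a dispensable regulator as essential and cost you an obtainable mutant. Cells that never emerge from allelic exchange may still be able to grow.

Transform your deleted strain with an empty plasmid that targets the same integration site but confers a different resistance. Run an equal amount of a regulator-carrying version alongside. Select only the new resistance, screen for loss of the old, and confirm nulls by PCR and Southern blot. Comparable replacement rates mean you have your mutant. Replacement only by the control supports essentiality, and none with either is inconclusive.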